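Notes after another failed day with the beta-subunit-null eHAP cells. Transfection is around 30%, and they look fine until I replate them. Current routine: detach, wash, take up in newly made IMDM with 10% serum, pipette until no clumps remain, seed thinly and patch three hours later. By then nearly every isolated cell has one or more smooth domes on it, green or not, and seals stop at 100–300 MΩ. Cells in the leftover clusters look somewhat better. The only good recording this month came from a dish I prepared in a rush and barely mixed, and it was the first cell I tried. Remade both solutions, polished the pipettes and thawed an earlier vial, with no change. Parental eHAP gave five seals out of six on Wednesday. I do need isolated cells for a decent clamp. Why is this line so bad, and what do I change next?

The domes are blebs, which block sealing, and your routine has both triggers for this line (BeHAPe): fresh medium and pipetting shear. The healthier clusters and barely mixed dish fit, and non-green cells bleb too, so the construct is unlikely to be responsible. The fragility is probably an off-target mutation, so restoring beta subunits won't cure it.

Start conditioned medium now. Grow the cells to confluence in IMDM with 10% serum, leave them another week, filter the medium at 0.22 µm and store it at 4 °C. Younger medium is an untested stopgap.

Lift with Versene 24 hours after transfection, spin at 100 to 200 g, and wash and resuspend in conditioned medium. Pass them straight through a 10 µm nylon mesh, since ordinary strainers let clusters through, then give at most two or three slow strokes with a wide-bore tip. Seed several 35 mm plastic dishes thinly in conditioned medium, trying a few dilutions, and patch smooth single cells 12 to 16 hours later.

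Your good recording was also the first cell you tried, and these cells last only about 30 minutes in bath solution, so take one dish at a time.

Expect partial relief. The medium and low shear matter most, with Versene and overnight recovery less certain. To check, split one harvest into old and new routines, treat parental cells likewise, and count blebbed cells at plating, before patching and after 20 minutes on the rig. If blebs appear early there, check osmolality.

If that isn't enough, try transfecting sparse cells directly on poly-D-lysine coverslips and skipping replating, or an independent knockout clone.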